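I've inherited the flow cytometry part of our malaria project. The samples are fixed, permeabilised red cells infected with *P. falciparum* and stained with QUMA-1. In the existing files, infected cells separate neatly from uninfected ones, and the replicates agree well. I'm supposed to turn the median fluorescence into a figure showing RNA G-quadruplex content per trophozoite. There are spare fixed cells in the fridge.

What is the detector adding up? Each event includes the nuclei. QUMA-1 favours RNA in human cells, but in this parasite much of its signal appears nuclear and DNA-dependent, with only part coming from RNA. The medians would therefore overstate RNA, however well they agree. The evidence is limited and offers no correction factor, so I need my own controls.

I'll split the spare cells, permeabilise them and incubate for an hour at 37°C with buffer, DNase at about 0.12 U/µl, RNases A and T1, or both treatments. Then I'll add 1 µM QUMA-1 and DAPI, keeping an unstained tube too.

All tubes must come from one synchronised harvest, since older parasites hold more DNA. DAPI should confirm digestion, which means I can't rely on it to gate the DNase tubes. I'll also check localisation under a microscope.

For each enzyme, the sensitive fraction is (buffer median − digested median)/(buffer median − unstained median). Only fluorescence that RNase removes and DNase spares goes into the figure, labelled as candidate RNA quadruplex signal.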